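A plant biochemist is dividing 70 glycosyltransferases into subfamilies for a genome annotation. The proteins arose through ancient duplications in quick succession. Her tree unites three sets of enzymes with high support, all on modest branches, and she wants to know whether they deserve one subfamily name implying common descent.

Begin with an ancestral residue. At substitution rate r, it remains untouched for time t with probability exp(−rt). Two independently evolving copies both keep it with probability exp(−(r₁ + r₂)t), which is greatest for the slowest pair, related or not. True kinship contributes changes along a shared stem, and a brief stem contributes few. Meanwhile, fast copies converge by chance. If the model underestimates this, they cluster, and the slow copies become a well-supported remainder. Seeing modest branches therefore settles nothing.

The test must estimate divergence without the suspect tree. Unique substitutions at nearly invariant columns increase with rate, so count them for every enzyme. Random sequences mimic extreme divergence, so generate 100 of matching length and average composition, and place each separately by parsimony. The fastest branches absorb most placements and hide the next tier. Hence remove those receiving at least 5% and iterate for roughly four rounds, comparing ranks as the set shrinks. That cutoff is a rule of thumb.

If her three sets remain lowest on both measures, rate alone predicts the subfamily. The name should await corroboration, such as shared intron positions.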